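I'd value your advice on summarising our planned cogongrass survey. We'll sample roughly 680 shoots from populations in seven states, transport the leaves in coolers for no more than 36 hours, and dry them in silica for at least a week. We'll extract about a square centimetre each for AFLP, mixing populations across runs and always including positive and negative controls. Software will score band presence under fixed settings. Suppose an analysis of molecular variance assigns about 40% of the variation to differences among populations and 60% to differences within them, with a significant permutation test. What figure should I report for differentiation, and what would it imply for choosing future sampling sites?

Let's write the ratio down first: among-population variance over total variance is 40 over 100. Then we can ask whether anything other than population structure could have produced it.

AFLP bands can amplify or score inconsistently. To manufacture a 40% component, though, those errors would have to track population, and we have mixed populations across runs, standardised drying and fixed the scoring. The remaining errors, typically a few percent of band calls, should mostly inflate the within-population share and slightly lower our estimate. Repeatability of the positive controls will indicate how much.

Cogongrass also spreads by rhizomes, so several shoots may belong to one clone. That can raise differentiation relative to a sample of distinct genetic individuals. It remains a real feature of the stands we sampled, but it means we should describe the figure as shoot-level and give a clone-corrected value alongside it if repeated genotypes are common.

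We should report ΦST of about 0.40, often called ΦPT for dominant band data, with its permutation P value. That is strong differentiation, though it is not directly interchangeable with FST from codominant markers. For future work, one site will represent the region poorly, so we should favour many populations spread across the range, using pairwise differences to pick distinctive ones. Since 60% of the variation lies within populations, we still want several well-spaced shoots at each site. This figure alone doesn't show that states or distance explain the structure.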